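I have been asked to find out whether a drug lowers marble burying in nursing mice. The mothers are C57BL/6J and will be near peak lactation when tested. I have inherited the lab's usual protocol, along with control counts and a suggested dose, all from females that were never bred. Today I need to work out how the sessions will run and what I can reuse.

My first decision is where the pups go. If they stay, controls will bury around one of 20 marbles, and I cannot detect a drop from that. Switching cages will not help. I will keep each litter warm in another room and give the mother 30 minutes alone before testing.

I cannot rely on the inherited counts or dose. Repeated low-dose citalopram can push separated mothers almost to zero yet leave unbred females unchanged. Since the evidence is slim, I will measure our own baselines with and without pups, then choose the dose in separated mothers.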